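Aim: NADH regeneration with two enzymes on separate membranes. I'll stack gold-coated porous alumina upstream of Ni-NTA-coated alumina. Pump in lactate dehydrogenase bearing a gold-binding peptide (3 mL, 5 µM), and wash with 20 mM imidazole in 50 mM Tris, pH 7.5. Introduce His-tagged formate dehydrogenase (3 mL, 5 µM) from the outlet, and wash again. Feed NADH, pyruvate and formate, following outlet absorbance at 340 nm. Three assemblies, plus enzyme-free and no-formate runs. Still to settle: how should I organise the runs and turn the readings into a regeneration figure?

Your flow order makes the readout straightforward: lactate dehydrogenase (LDH) lowers A340 upstream, and formate dehydrogenase (FDH) restores it downstream.

FDH could stick to gold through surface cysteines or histidines and blur the separation. However, it meets Ni-NTA first, and any excess reaches gold already exposed to 15 nmol of gold-binding LDH, probably ample to cover it. The imidazole wash likewise removes weakly bound LDH from the nickel. Misplaced enzyme would need to supply a sizeable share of the activity to matter, which seems unlikely. Assaying the membranes separately afterwards would document this.

Activity drift also deserves attention, because losing LDH raises A340 just as regeneration does. It should be modest over short runs, and bracketing will reveal it.

For each assembly, run no formate, then formate, then no formate again, holding flow, pH, pyruvate and NADH constant. Read each plateau after flushing the dead volume, and pass the same feeds through an enzyme-free stack. About 0.15 mM NADH gives an absorbance of 0.93 in a 1 cm cell; blank against the corresponding feed without NADH. Call the enzyme-free reading A0, the mean no-formate reading A1 and the complete reading A2. Percentage regeneration is then 100 × (A2 − A1)/(A0 − A1). For example, readings of 0.90, 0.30 and 0.75 give 75%. Choose a flow slow enough for substantial NADH consumption, calculate each assembly separately, and report the mean and spread as single-pass regeneration, alongside flow rate and LDH conversion, (A0 − A1)/A0.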